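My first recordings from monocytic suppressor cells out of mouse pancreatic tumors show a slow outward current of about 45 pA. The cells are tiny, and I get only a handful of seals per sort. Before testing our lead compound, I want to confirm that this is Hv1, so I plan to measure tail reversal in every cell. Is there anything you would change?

Don't make reversal a requirement. Residual leak pulls such tiny tails toward zero reversal, disqualifying genuine cells, and repeated long steps seem poorly tolerated.

At pH 6.2 inside and 7.4 outside, ramp from −60 to +150 mV over two seconds. Fit each sweep linearly between −60 and −30 mV, subtract that line throughout, and read the current near +145 mV. Identify Hv1 by a reversible fall in current and rise in threshold when you acidify the bath. After testing your compound against vehicle, confirm roughly 75% block with 200 µM ClGBI.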